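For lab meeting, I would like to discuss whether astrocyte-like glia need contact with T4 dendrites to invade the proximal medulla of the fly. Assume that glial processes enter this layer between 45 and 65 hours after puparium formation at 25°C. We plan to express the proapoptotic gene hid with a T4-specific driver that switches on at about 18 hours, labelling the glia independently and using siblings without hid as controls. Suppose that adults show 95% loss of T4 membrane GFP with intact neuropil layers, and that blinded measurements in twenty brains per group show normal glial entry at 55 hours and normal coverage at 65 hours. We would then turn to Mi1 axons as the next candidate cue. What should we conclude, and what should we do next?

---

The argument requires that glia entered normally when there were no T4 dendrites to touch, so let's check each half of that.

The glial half looks good. Independent labelling means their visibility does not depend on the T4 driver, and twenty blinded brains per group should reveal a substantial defect. A delay followed by recovery could fool an adult measurement, but you looked at 55 and 65 hours. Collapse of the neuropil could confuse the anatomy, but the layers are intact.

The other half rests on GFP loss in adults, whereas the glia begin entering at 45 hours, more than two days before eclosion. Does a driver starting at 18 hours bridge that gap? It allows 27 hours, which could be enough, but Hid must accumulate, the cells must die, and their dendrites must be cleared. From general knowledge of fly neurons, sensitivity to Hid varies with cell type and stage, and membrane remnants can outlast the cell body. If T4 cells died at 70 hours, you would get exactly the same adult loss and normal invasion, even if contact were essential. Preserved layers would fit late death comfortably too. I cannot say that killing was late, only that nothing measured excludes it.

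The surviving 5% might also supply a cue, although so few dendrites seem less likely to support normal coverage across the whole layer. The larger uncertainty is whether survival was anywhere near that low when it mattered.

I would therefore image T4 membranes alongside the glia in hid animals and siblings at about 40, 45 and 55 hours, scoring dendrites and debris in the proximal medulla itself. If they are essentially gone before entry, you can reasonably conclude that contact during invasion is dispensable and move on. If they persist, the ablation needs to act earlier or more strongly before it tests your question.

For lab meeting, present the contact requirement as still unresolved, and hold off on Mi1 until you have seen whether the T4 dendrites are gone by 45 hours.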